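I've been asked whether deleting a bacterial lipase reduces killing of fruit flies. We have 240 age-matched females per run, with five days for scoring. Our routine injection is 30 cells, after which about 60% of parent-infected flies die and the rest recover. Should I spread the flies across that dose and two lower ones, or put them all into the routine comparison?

Age differences can distort survival, but these flies are matched.

A single dose raises another question, because a stimulus that pushes a response to its limit can conceal partial defects. Heavy interferon treatment, for instance, hides a kinase's interference with immune proteins, possibly by making too many of them. Thirty bacteria can likewise hide attenuation when they kill every fly, probably because even weakened ones prevail. That calls for dropping below the fully lethal dose.

But we're already well below it, with four flies in ten recovering. A dose is low or high according to its outcome, and this one leaves the contest open. Going lower would just thin out my groups and yield fewer deaths to compare. I'll use 30 cells, 120 flies per strain and the usual log-rank test.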